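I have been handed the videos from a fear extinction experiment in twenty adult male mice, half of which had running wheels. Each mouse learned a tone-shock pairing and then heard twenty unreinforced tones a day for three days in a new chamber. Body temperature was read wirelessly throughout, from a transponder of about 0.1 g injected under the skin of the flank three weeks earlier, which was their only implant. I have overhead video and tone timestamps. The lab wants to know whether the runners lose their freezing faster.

My main job is to calibrate a motion threshold against blind human scoring, since every point on the extinction curves depends on that cutoff.

Can I trust a human as the reference? I could not if these mice had a transmitter and battery weighing down their heads. A mouse loaded that way may lean the hardware on the floor or wall, and then neither a person nor a program can tell rest from freezing. That calls for a posture pilot, and possibly lighter equipment or separate animals for behavior. But the wireless device here is a tiny chip in the flank. There is nothing on the head to lean, so ordinary scoring applies.

1. I will pick clips from both groups and all three days, covering baseline and tones, and hide their labels.

2. A colleague and I will independently mark freezing, defined as no movement except breathing for at least one second, and then settle our disagreements.

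3. I will compute frame-to-frame pixel change within the chamber, using footage of the empty box to find the noise floor.

4. On half the clips, I will choose the threshold that best matches our labels. On the other half, I will check that it holds and that quiet grooming is not being counted.

5. I will lock the settings and run every video. Percent freezing is 100 times the seconds frozen divided by the seconds in the window.

6. I will confirm that freezing is low before the first tone and climbs during the early tones on the first extinction day.

7. I will average in blocks of five tones and fit a mixed model with group, block, and their interaction, plus a random effect for mouse.

The interaction, read alongside the plotted curves, will tell me whether freezing declines faster in the runners.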